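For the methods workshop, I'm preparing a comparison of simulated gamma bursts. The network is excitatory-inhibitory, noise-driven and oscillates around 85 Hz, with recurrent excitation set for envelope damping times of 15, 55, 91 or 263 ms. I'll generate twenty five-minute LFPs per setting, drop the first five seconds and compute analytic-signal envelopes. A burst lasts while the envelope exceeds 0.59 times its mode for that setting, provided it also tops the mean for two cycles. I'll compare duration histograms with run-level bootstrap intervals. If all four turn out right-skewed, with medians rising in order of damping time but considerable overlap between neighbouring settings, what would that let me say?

You could say that weaker damping gives typically longer bursts, while noise makes individual durations so variable that one burst poorly identifies its setting.

Could the cutoff create that ordering? It is low, with a Rayleigh envelope above it roughly 84% of the time, but it scales with each setting's mode, so all four are cut at the same relative level. What differs is how quickly the envelope wanders. Requiring about 24 ms above the mean rejects brief flickers, especially at 15 ms damping, which should raise that median and narrow the gaps. So the ordering reflects the dynamics. I'd present the medians and bootstrap intervals alongside your burst definition.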